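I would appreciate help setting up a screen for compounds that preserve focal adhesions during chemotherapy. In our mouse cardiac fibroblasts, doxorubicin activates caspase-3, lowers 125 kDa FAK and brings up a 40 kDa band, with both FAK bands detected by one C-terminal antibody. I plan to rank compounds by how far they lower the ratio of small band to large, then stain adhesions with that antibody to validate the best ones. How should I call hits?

A quick ranking on that ratio could reward compounds that merely block gene expression and protect no FAK at all. DNA damage can induce FRNK, a 40 kDa protein transcribed from within the FAK gene, while FAK is removed by a separate process. Your ratio would then mix synthesis with breakdown, even though caspases are active. Induction is not universal and FAK can really be cleaved, so identify the band before screening.

Start by mapping the internal promoter and your antibody's epitope. Anything from methionine 693 onward is shared with FRNK. Select a harvest time from a doxorubicin time course.

Your priority is to give doxorubicin to fibroblasts lacking full-length FAK through an upstream exon disruption, after verifying that their FRNK unit is intact. If they produce the band, it does not require FAK breakdown and cannot serve as a measure of it. A cleavage-resistant construct is no substitute, because endogenous FRNK would still appear.

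In your own cells, test QVD-OPh with a control showing that caspases are inhibited. FRNK will be unaffected. Separately, include 5 µg/mL cycloheximide or 0.2 µg/mL actinomycin D with the drug. These suppress FRNK but can also change cell death, so pair them with RT-PCR. Expect more of FRNK's noncoding first exon, unchanged FAK-only sequence and more shared sequence. Finish by deleting the FRNK-specific noncoding region, which should abolish the band while sparing FAK expression.

If it is FRNK, call hits on full-length FAK normalized to loading, relative to doxorubicin alone, and record the small band separately. The route of FAK loss is less certain. E64d protection and LAMP2 colocalization would suggest lysosomes, with the caveat that E64d also inhibits calpains.

Change the imaging too, since C-terminal staining can stay bright as FRNK replaces FAK. Add an antibody to the kinase region or phosphotyrosine 397, and mark adhesions with paxillin.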